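Scattered pairs of subunits can fill an electron micrograph where long enzyme filaments were expected. The enzyme, altered at its assembly interface, nevertheless looks normal in activity assays and native gels. Pairs can catalyse without forming filaments, and the weakened contacts possibly survive a gel but break during dilution or freezing.

Bacillus spores offer another surprise. Nearly all may keep the resistance marker of a plasmid encoding a fluorescent surface protein, while many stay dark. Nobody knows which step fails, but glowing also requires the protein to be made, mature, assemble and remain attached.

The mechanisms differ, but each reassuring test demands less than the desired outcome does.

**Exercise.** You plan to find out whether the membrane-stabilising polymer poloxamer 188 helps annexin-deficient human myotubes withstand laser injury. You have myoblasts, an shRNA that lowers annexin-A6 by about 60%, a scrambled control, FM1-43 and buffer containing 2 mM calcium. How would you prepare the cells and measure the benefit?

**Solution.** The convenient measurement, a few minutes of dye entry, also asks less than the real goal, and so can pass cells that ultimately fail. Restrained dye entry matches the normal gel or the retained marker. Survival matches the filament or the glowing spore. A polymer that only slowed a fatal leak could look protective.

Here the missing evidence comes later, so you must find the same cells again. Partial knockdown can leave about half the traces unclassifiable, probably because depletion differs among cells. Since results vary across laboratories, check how well your traces predict loss.

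Test whether depleted myoblasts fuse, and if not, transduce about eight hours after differentiation begins. On gridded glass, photograph and number targets and unwounded neighbours. Wound, record the dye, and score every cell as attached or missing an hour later. Confirm that neighbours stay attached in all groups and that remaining cells are alive. Compare the fraction of all wounded cells lost with and without polymer, using about 100 per condition over five experiments.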